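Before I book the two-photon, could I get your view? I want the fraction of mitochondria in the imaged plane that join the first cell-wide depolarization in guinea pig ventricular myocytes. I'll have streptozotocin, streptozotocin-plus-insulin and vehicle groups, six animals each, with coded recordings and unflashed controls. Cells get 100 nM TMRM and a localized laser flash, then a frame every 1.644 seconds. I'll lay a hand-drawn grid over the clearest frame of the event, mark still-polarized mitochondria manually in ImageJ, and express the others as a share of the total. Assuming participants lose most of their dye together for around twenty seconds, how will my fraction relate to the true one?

Let me start with timing. An event lasting around twenty seconds, sampled every 1.644 seconds, gives you about twelve frames. Since the participants lose their dye together, several frames should show essentially all of them dark at once, and the clearest one will be representative.

The step I'd pause over is marking them by eye. That would matter if many mitochondria sat at intermediate brightness, so that the count depended on where you drew the line, or if you knew the group while deciding. But these lose most of their TMRM, so you're separating bright survivors from neighbours that have gone several-fold dimmer. Ventricular mitochondria also sit in regular rows and barely move, which lets you check any dark grid square against a pre-flash frame. There will be a few ambiguous ones at boundaries, but I'd guess they amount to a few percent, and with coded recordings your expectations can't steer those calls toward any one treatment.

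Bleaching won't produce an abrupt, synchronous loss like this, and your unflashed cells will show how much fading the imaging itself causes. For the comparison, I'd average cells within each animal, giving you six values per group.

So your fraction should closely match the true fraction in that plane, with a little counting scatter and no meaningful bias between groups. Go ahead and book the two-photon.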